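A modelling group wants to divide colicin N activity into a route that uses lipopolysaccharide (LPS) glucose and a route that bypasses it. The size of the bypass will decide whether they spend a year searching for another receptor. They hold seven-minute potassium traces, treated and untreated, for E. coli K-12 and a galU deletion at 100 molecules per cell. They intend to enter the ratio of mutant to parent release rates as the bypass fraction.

Let s be the treated initial slope minus untreated drift. Write s = b + g(R), where b is the bypass rate and g(R) is the contribution from R glucose-bearing receptors, with g(0) = 0. The ratio s(mutant)/s(parent) gives the bypass fraction only if the mutant's g(R) is zero.

GalU merely supplies UDP-glucose, so its deletion may leave a fraction f of receptors, giving R ≈ f × 10⁶. A hypothetical f of 0.01 leaves 10,000 sites for 100 colicin molecules, and g may barely fall. This plausibly explains why ΔgalU responds almost like wild type, although f needs measuring. The proposed ratio would suggest an almost complete bypass.

Deleting the transferase WaaG prevents glucose attachment. The group should therefore calculate s(ΔwaaG)/s(parent) from at least three independent runs, with ΔwaaF as a negative control checked against its untreated trace. Growth scores cannot substitute, because they misrank efflux in both directions. Expect a ratio near zero, which gives no reason to seek a bypass at this dose and duration. Examining ΔgalU's LPS should come first.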